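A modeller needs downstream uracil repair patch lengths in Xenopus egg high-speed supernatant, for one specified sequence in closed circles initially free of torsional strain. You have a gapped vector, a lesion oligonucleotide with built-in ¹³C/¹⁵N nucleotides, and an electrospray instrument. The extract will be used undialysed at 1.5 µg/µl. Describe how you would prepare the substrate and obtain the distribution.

The undialysed extract's dNTPs cannot dilute the signal, since we follow the removal of existing label.

Building a substrate also sets its shape, which can bias what enzymes make. Ligated circles are relaxed, and here they largely hide the patches above 2 nt that form about two-thirds of products after supercoiling, probably through altered protein assembly. This misleads only if the result is extended to other topologies. The modeller has specified strain-free circles, so ligation supplies exactly the right material.

I would ligate, clean with exonuclease, repurify, and confirm closure on an ethidium gel. I would incubate 150 nM plasmid until repair is complete, about an hour, then excise the fragment, measure label loss, and report the distribution for relaxed DNA of that sequence.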